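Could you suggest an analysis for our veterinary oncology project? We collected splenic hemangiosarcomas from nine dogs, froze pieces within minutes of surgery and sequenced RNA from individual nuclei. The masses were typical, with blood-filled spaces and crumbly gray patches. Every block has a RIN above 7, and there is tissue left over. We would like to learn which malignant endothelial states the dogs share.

Your most consequential choice is the mitochondrial filter. Those gray patches may be necrotic, and tissue dying within the dog can give high mitochondrial fractions despite sound RNA. A routine 5% limit could erase entire malignant states.

Check that your canine reference annotates the mitochondrial genes. After ambient correction, doublet removal and floors near 500 UMIs and 300 genes, exclude only nuclei whose mitochondrial UMIs exceed about half their total. That ceiling is borrowed from limited human experience, so tabulate what 5%, 10% and 20% would cost each dog.

Run SCTransform, regressing out mitochondrial percentage, and cluster without integration first, since differences between dogs may be real. If a mitochondria-rich cluster remains, label and subcluster it, examining endothelial markers, proliferation and inferred copy number.

Next, use the leftover tissue. Cleaved caspase-3 staining or a sharply bordered mitochondria-rich area in spatial transcriptomics supports death in the spleen, because neither requires extracting nuclei. Retain populations with that support, drop low-complexity clusters of no recognizable lineage, and search for shared states both including and excluding the mitochondria-rich nuclei.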